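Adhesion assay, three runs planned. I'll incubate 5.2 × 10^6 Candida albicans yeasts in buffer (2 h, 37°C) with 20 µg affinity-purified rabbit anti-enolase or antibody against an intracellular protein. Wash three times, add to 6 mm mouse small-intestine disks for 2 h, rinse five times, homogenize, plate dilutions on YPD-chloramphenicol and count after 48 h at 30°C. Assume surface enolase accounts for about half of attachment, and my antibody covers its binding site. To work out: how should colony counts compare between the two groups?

The antibody supply looks ample. Twenty micrograms of IgG is about 8 × 10^13 molecules, or roughly 15 million per yeast, which should comfortably exceed the accessible enolase. Bound polyclonal antibody should largely survive three washes. Some fresh enolase may appear during the two hours on tissue, which would soften the block somewhat.

Colony counts reflect viability as well as attachment, so killing by anti-enolase could look like blocked adhesion. To mimic the expected effect, however, it would have to kill about half the yeasts. You are incubating purified antibody in buffer without complement or phagocytes, and rinsed intestinal disks are unlikely to supply much opsonic killing in two hours. Any temporary slowing of growth would have little effect on the number of colonies visible after 48 hours on YPD.

Bivalent antibody could also cross-link yeasts, making several cells yield one colony or changing how readily they rinse off. Your control antibody would not reproduce that. However, large antibody excess works against bridging, and resuspension and homogenization should disperse most loose aggregates. Clumps would have to survive homogenization at an average of about two cells per control colony-forming unit to create a twofold difference alone, which seems unlikely. Looking at each washed inoculum under the microscope and plating a sample would readily check both clumping and viability.

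On your assumptions, expect the anti-enolase group to give about half as many colonies per disk as the control group, or slightly more than half if blocking is incomplete. For example, a dilution giving 200 control colonies should give roughly 100–120 after anti-enolase. That reduction can reasonably be read as blocked enolase-dependent attachment, with the remaining colonies coming mainly from yeasts attached through other adhesins.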